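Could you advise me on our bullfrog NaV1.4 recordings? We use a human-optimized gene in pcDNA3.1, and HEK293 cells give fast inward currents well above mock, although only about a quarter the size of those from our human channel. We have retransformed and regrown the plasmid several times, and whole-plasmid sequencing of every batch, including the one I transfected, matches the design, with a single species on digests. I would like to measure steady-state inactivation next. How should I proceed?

Blaming the small currents on a damaged plasmid would waste a gene synthesis. Recoding for maximum DNA divergence is useful when a channel gene keeps rearranging in E. coli, as poison frog NaV1.4 can even after optimization. Your transfected batch is intact, and the construct survives regrowth. Stable frog channel plasmids can simply give modest currents.

Keep your construct. Apply a series of conditioning voltages followed by a fixed test pulse, normalize the peak currents and fit a Boltzmann curve. Continue including mock controls and checking new preparations.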